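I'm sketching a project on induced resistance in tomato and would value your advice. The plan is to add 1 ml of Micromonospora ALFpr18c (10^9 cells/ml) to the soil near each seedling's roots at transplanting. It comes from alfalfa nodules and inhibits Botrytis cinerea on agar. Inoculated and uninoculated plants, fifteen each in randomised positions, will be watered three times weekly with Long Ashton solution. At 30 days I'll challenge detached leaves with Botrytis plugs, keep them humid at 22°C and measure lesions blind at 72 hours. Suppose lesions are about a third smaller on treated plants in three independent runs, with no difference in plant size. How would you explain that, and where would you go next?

Let's draw the plant with bacteria at the roots and Botrytis on a detached leaf. Something has to connect those two places, and we can ask whether it is a plant signal, the bacterium itself or better nutrition.

Since this strain inhibits Botrytis on agar and came from inside plant tissue, we should consider whether it reaches the leaves in 30 days. To shrink lesions by a third, it would need to be abundant and active at the challenge sites, or export enough antifungal compound to accumulate there. Micromonospora is a slow-growing, filamentous soil and root organism, and we apply it once, to the soil. A few cells might arrive by splash or internal transport, but that is far from the dense colony that makes an inhibition zone on agar. Direct antagonism is therefore unlikely, especially if we water at soil level.

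Could we simply have better-fed plants? Nitrogen status does affect Botrytis susceptibility, but both groups get regular nutrient solution and reach the same size. One small dose of bacteria supplies little by comparison, so a nutritional difference large enough to explain this is also unlikely.

Our best explanation is induced systemic resistance, with root exposure leaving the leaves better able to restrict the fungus. Since Botrytis is a necrotroph, priming of jasmonate and ethylene defences is the leading candidate. Next we would sample treated and untreated leaves before challenge and at roughly 6, 24 and 48 hours, including mock plugs, and measure LoxA, PinII and PR1 expression. Similar baselines followed by a faster or stronger response would indicate priming. We would then test jasmonate-deficient def1 plants against their parent line, expecting protection to weaken or disappear. Alongside that, leaf plating or strain-specific qPCR can confirm spatial separation, and a whole-plant challenge can show whether the benefit carries over.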